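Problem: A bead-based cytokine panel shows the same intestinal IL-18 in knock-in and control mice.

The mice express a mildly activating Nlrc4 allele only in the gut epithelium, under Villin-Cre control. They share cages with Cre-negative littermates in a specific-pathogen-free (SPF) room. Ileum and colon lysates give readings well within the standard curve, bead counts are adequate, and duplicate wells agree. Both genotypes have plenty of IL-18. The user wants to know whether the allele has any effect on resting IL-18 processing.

Likely cause: Gut commensals induce IL-18 in every mouse, and this can bury the contribution of a mildly overactive inflammasome. Sharing cages makes the background equal but leaves it high, so rerunning the plate will not help. Without microbes, control IL-18 should fall to very little, while IL-18 driven by the allele can remain.

Remedy: Repeat the comparison in germ-free mice, with SPF groups alongside.

1. Test serum IL-18 in the present colony. An increase can show there despite SPF housing and would support the expense.
2. Ask a gnotobiotic facility to rederive the line by embryo transfer into germ-free foster mothers. Allow several months.
3. Breed Cre-positive and Cre-negative littermates in isolators and keep them there until harvest. Verify sterility by culture and 16S PCR.
4. Form four age- and sex-matched groups, covering each genotype in each housing condition. Use pilot variance to choose numbers.
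5. Collect serum, then flush, weigh and snap-freeze whole ileum and colon. Isolated epithelium may yield only precursor.
6. Run all groups together and normalize to total protein.
7. Blot one mouse per lane. The beads may detect both the 24 kDa precursor and mature 18 kDa IL-18, so a claim of increased processing needs a stronger 18 kDa band.
8. For each segment, calculate (knock-in minus control, germ-free) minus (knock-in minus control, SPF). Test this as the genotype-by-housing interaction.

Interpretation: First confirm that germ-free controls have far less IL-18 than SPF controls. A positive interaction then supports masking. The SPF groups also matter because a phenotype that needs microbial ligands could vanish in isolators.

Cautions: Support for this approach is narrow, and your four groups will show whether it extends to a conditional allele. Antibiotics leave some microbes behind and are an unvalidated substitute. Stimulation may raise IL-18 equally in both genotypes. For now, record the panel result as inconclusive.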